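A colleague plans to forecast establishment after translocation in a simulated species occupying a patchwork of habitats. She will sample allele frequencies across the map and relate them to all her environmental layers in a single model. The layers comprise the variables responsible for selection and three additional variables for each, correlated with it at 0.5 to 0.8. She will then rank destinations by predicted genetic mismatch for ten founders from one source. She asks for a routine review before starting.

The plan needs one substantial change: each layer should have its own model, with the coefficients combined afterward. When true drivers and correlated proxies are fitted together in patchy simulations, geometric genomic offset can explain about a third less of the variation in establishment. She could end up with a worse predictor than Euclidean environmental distance, which needs no genetic data. The damage occurs as the coefficients are estimated. Noisy allocation of effects among related layers is one possible explanation, but it is unconfirmed.

She should begin by retaining all SNPs with a minor allele frequency above 1%, without an outlier screen. Next, she should scale the layers and choose the number of latent factors, K, from a principal component analysis of the genetic data.

With frequencies in Y and layers in X, she can obtain the effects for layer k from LEA with `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`. Repeating this for all layers and placing the results side by side produces B, with a row for each of the L SNPs. Every destination then receives the single offset dᵀBᵀBd/L, where d lists its environmental differences from the source on the scale of X. Low values indicate better prospects.

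If she would rather keep her original model, she can rank destinations both ways with identical SNPs, scaling and K, then repeat with each population omitted in turn. Consistent agreement would justify keeping it. Disagreement would favor separate fits, given that her layers include the drivers. This exercise reveals only whether the choice affects the ranking. It cannot show why, or that either ranking is accurate.

Her write-up should note that environmentally intermediate sources are harder to predict, and that the improvement is not established with empirical data or without the drivers. I recommend proceeding, with separate fits as the main analysis.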